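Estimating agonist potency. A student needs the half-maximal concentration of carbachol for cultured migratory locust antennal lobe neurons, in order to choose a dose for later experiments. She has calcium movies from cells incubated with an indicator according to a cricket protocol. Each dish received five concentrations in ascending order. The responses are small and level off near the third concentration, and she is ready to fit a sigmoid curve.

A fitted potency is meaningful only if the indicator worked equally well at every dose. Locust neurons in culture quickly trap several common acetoxymethyl (AM) dyes in internal compartments and export them. In an ascending series, the highest doses then meet the least cytosolic dye, which can create a false plateau. Detrending cannot repair this.

Before fitting, load sister cultures with 8 µM Cal-520 AM for 90 minutes at 30 °C in L15 containing 10 mM HEPES, pH 7.3. Test the cricket dye alongside it, since the failures are known only qualitatively. Apply 5 µM calcimycin at the start in some dishes and after a full session in others. This ionophore admits calcium independently of receptors, so feeble responses point to the indicator, and weaker late responses suggest poor retention.

If the original dye fails, repeat the series with validated loading and finish with calcimycin. Using background-subtracted fractional fluorescence changes (ΔF/F), fit 100 × (peak − prestimulus value)/(calcimycin peak) against log concentration. Confirm that a repeated dose gives a similar amplitude.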